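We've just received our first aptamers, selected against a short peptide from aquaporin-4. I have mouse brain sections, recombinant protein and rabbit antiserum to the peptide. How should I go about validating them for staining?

Start by staining the brain sections alongside your antiserum, because aquaporin-4 has a distinctive pattern: astrocyte endfeet outlining vessels, and the glia limitans beneath the pia. First check that your peptide matches the mouse protein, and permeabilise with 0.1% Triton X-100 if it is intracellular.

Heat the labelled aptamers to 90°C for three minutes, cool, and let them fold in selection buffer, adding its magnesium after heating. Block with 1% BSA and 0.1 mg/ml salmon sperm DNA, then try 25, 100 and 400 nM for an hour at room temperature, washing in the same buffer.

Take those with the right pattern through these checks:

- Run scrambled and no-aptamer controls at identical exposure to reveal background.
- Pre-incubate with a 50- to 100-fold molar excess of peptide, which should remove the signal while an unrelated peptide does not.
- Dot blot the recombinant protein beside an unrelated one, checking that the construct includes your peptide.
- Pre-block sections with antiserum at about 1:50, against normal rabbit serum. Reduced staining supports a shared site, but unchanged staining is inconclusive, because the antibodies may cover only part of the peptide. Keep an unblocked aptamer if it binds antibody-captured peptide on protein A beads, compared with no-peptide beads, and your recombinant protein competes away its staining.

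If nuclei light up, add 0.1 to 1 mg/ml dextran sulfate. If only the antiserum stains, try lightly fixed frozen sections or antigen retrieval. For publication, ask another lab for a few Aqp4 knockout sections, since loss of staining there is the strongest evidence.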